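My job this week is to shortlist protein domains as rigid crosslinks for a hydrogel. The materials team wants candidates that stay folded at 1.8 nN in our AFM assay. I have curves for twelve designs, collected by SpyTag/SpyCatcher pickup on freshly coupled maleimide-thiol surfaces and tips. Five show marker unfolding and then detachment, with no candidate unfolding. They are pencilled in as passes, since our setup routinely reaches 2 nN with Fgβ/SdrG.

That 2 nN figure belongs to a handle that reloads its anchors. Repeated stretching probably toughens maleimide adducts through ring hydrolysis, whereas these covalent tethers were pulled once, with closed rings, and may have snapped well short of 1.8 nN.

I will read the detachment force from every valid trace and credit each design only with loads it actually experienced. Any that never reached the threshold become "untested" and need remeasuring with Fgβ/SdrG before selection. The chemical explanation is tentative, but the curves will tell me directly which passes are justified.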